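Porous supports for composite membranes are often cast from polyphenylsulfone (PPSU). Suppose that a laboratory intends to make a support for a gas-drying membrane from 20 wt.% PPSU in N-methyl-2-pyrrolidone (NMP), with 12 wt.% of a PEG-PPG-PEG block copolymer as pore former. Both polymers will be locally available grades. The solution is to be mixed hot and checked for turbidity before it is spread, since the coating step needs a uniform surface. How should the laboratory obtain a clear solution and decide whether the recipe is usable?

Before rejecting a cloudy solution of this kind, chill it to about −16 °C and let it return to room temperature without heating. This clears 20 wt.% Ultrason P3010 in NMP containing 10–15 wt.% Pluronic F127. Extra heat fails with that mixture because it demixes on heating, and the cloudy solution remains two-phase up to about 200 °C. Other grades may behave differently, so the laboratory should build a small check into its first preparation.

1. Dissolve the polymers in NMP for 5 hours at 120 °C, stirring at 800 rpm.
2. Degas for 12 hours at 60 °C. This is the last heating the solution should receive.
3. Cool it to room temperature. If it is cloudy, fill and seal two vials and measure their turbidity.
4. Leave one on the bench and hold the other at about −16 °C. Overnight is a reasonable first guess.
5. Let the cold vial reach 20–25 °C unaided, keeping it closed so that moisture cannot condense into it. Try a longer chill if haze persists.
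6. Follow the turbidity of both vials for several days.

Clearing in the chilled vial alone shows that the cold step is needed, and any return of haze indicates how long there is to cast. Clearing in both means that resting is enough. If neither clears, check for water or try reducing the additive to about 7 wt.%.

The purpose of chilling is to obtain a castable liquid. It is not known to improve the finished membrane, so the support will still need its usual inspection.

Treat the main batch in the way that cleared the sample, confirm its clarity, and spread it promptly at room temperature, since it may cloud again. However viscous it seems, and whatever bubbles remain, cast it without rewarming.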